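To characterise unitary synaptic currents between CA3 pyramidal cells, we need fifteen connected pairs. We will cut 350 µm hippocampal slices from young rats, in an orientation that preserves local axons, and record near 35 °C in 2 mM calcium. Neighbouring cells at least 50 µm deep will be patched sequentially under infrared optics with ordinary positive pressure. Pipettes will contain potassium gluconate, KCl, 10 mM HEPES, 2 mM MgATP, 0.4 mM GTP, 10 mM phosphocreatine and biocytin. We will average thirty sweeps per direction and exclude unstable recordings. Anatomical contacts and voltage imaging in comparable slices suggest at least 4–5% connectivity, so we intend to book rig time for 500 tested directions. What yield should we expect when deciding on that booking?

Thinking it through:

Taken at face value, 4–5% of 500 directions gives 20–25 connections, with a standard deviation near five and about a 90% or better chance of reaching fifteen. Sampling luck is therefore a modest concern. Severed axons should not demand another large discount, because the estimate comes from comparable slices. Thirty sweeps are also enough for healthy synapses, since averaging cuts noise more than fivefold and a connection transmitting 30% of the time would almost never fail throughout.

However, neither anatomy nor voltage imaging involves approaching cells with a leaking pipette. A micrometre-wide tip under ordinary pressure expels tens of picolitres per second, so half a minute delivers roughly a nanolitre. Tissue within 100 µm occupies about four nanolitres, only a fifth of it extracellular. We could thus be flooding the neighbourhood of both cells with internal solution, twice over.

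The potassium will depolarise them, but should diffuse away within a minute or so. ATP is more worrying because it acts at far lower concentrations. Even diluted a hundredfold, 2 mM leaves 20 µM, and extracellular enzymes rapidly convert it to adenosine, which suppresses glutamate release through presynaptic A1 receptors at around a micromolar. If transmission fell to 2% of trials, over half of connections would show nothing in thirty sweeps, and the rest would average to almost nothing. Such recordings could look perfectly stable. Adenosine clears too, so the main uncertainty is how much suppression persists when we test, but the initial dose is ample.

For the booking, we should budget on about 1–2%, or five to ten pairs from 500 directions, which puts fifteen at real risk. That figure is a cautious judgement, and good recovery could bring it nearer twenty. Before committing all the rig time, we should fill the pipette tips with ATP-free solution and run a first block of about 150 directions. Finding six or seven connections would support the original booking, while one or two would point towards 1,500 directions.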